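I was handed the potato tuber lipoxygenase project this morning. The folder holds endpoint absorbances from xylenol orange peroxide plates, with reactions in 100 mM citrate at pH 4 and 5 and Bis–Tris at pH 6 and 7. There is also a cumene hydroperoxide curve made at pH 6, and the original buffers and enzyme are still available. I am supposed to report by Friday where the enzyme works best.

My curve only tells me what color means at pH 6. I would like to trust the acid to erase buffer differences, but citrate at pH 5 might give around half again as much signal per micromole, enough to move the peak. That size is uncertain, so I need my own slopes. I'll rerun the reactions alongside standards, blanks and no-enzyme controls in all four original buffers at 100 mM. For each condition, I'll subtract its control and divide by its own linear slope. Only those concentrations will go into Friday's comparison.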